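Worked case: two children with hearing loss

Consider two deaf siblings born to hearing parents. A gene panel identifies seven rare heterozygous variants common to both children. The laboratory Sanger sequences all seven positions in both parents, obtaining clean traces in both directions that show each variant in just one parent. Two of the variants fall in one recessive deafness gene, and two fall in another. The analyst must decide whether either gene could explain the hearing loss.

Apply the standard inheritance rule, and retain a gene if one of its variants is maternal and the other paternal. The children then have a change on each copy. If both variants came from the same parent, they lie together on one copy, and that pair does not explain recessive disease.

This rule becomes unsafe when software overlooks a parent's allele, as it may in repetitive sequence. A variant present in both children then appears in neither parent, and its gene is wrongly excluded unless someone examines the parental reads. In the present case, every shared variant was tested directly and found in a parent. No origin is unaccounted for, so searching for overlooked carriers would add nothing.

Proceed to classify each variant in a retained pair by its frequency, predicted effect and clinical evidence, since lying on opposite copies does not by itself make two variants harmful. Test any suspected splice effect in RNA where feasible. If neither gene qualifies, consider deletions, homozygous variants, alleles the panel missed and genes outside it.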